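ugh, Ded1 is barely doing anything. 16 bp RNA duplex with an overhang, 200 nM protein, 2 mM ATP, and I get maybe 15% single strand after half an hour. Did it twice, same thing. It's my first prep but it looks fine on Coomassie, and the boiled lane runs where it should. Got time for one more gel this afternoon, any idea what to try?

My best bet is that the strands are reannealing, since Ded1 promotes annealing as well as unwinding. Drop the duplex to about 0.5 nM, or as low as you can detect. If you need more for signal, add a tenfold excess of unlabelled DNA matching the short strand along with the ATP. Avoid lots of RNA trap, which soaks up Ded1.

Next I'd suspect the conditions, because 16 bp is fairly stable for a DEAD-box protein, especially if GC rich, and salt and free magnesium slow it further. Try 40 mM Tris pH 8, 50 mM NaCl or less (counting what comes with the protein), 2 mM DTT, 0.01% NP-40 and 2 mM MgATP with 0.5 mM extra MgCl2, at 30 °C.

This afternoon, run 5 and 30 minute points for your original reaction, the original plus trap, the new buffer plus trap, and that again with 800 nM Ded1. Include a no-ATP lane with trap, stop with SDS and EDTA, and keep the gel cold. Whichever step brings the jump identifies your limitation.

If nothing helps, check RNA-stimulated ATPase activity and A260/A280 tomorrow, as Coomassie won't reveal inactive protein or bound RNA. A ratio much above 0.7 calls for a high-salt wash and heparin column. If both look fine, move to a 12 or 13 bp duplex.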